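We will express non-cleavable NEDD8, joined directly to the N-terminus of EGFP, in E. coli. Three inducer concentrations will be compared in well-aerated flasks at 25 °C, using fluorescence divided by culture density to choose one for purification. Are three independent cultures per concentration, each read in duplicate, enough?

Replication helps only if the signal follows yield, so I considered the tight junction first. A domain abutting a fluorescent tag can leave it dark, probably by disturbing folding or maturation, and abundant protein then looks scarce. This very fusion behaves that way in mammalian cells, where a fluorescence assay calls for a spacer and a measurement of brightness per unit of protein.

The loss depends on the host, however, and yours is E. coli, in which the direct fusion is fully bright. Keep the construct and the readout. Three cultures are reasonable for finding large differences in yield. Start them from separate colonies, subtract an empty-vector blank, average the duplicate readings, and count each culture as one replicate.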